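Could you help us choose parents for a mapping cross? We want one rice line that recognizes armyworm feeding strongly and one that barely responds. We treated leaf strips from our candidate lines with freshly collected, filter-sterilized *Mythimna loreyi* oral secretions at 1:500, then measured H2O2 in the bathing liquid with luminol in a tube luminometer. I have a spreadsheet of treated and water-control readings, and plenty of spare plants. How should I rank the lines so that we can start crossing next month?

The liquid you assayed still contained crude secretions, which suppress luminol light even at 1:500. They can mask the entire burst, so your apparent nonresponder might recognize the insect perfectly well. Repeat the measurement with dialyzed secretions before choosing parents. The inhibitor appears to be small, so sterile filtration and heating are unlikely to help, and extra dilution also weakens the stimulus.

1. Collect one pool from late-instar larvae fed rice for at least three days, and save a little crude material.
2. Clear the rest at 14,000 × g for 10 minutes at 4°C and note its volume.
3. Dialyze it, unheated, in 3.5 kDa tubing overnight against several large changes of cold water. **Keep the contents of the tubing.** Measure their volume and store aliquots at −80°C. The spin, schedule and storage are adjustable defaults.
4. Without leaves, test water, crude material and dialyzed material at working strength, with and without 2 µM H2O2, reading after five minutes. Divide each sample's gain in signal by the gain in water. If the dialyzed ratio is well below one, dialyze longer and make your standards in that preparation. Confirm that it still stimulates tissue.
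5. Treat rested strips from several plants per line at 1:100. Allow for swelling by adding (assay volume / 100) × (recovered volume / starting volume).
6. Read these strips and matched water controls before treatment and after one, three and five hours. Convert to H2O2 with a standard curve and subtract starting values.
7. Rank the lines by their rise above their own controls across the time course, and retest the extremes.

Dialysis can lose fatty acid conjugates and short peptides, so the trait you map will be responsiveness to the high-molecular-weight fraction.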